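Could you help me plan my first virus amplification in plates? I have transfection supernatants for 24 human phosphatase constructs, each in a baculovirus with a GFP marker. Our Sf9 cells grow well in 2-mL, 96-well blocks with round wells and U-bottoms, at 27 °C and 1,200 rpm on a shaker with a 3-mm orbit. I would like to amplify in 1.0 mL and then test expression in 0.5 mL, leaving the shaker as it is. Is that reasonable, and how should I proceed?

Yes, leave the shaker as it is. Carrying a growth setting over to infection causes trouble when that setting is around 800-1,000 rpm, which can suspend healthy Sf9 while letting swollen, infected cells sink. Yours is already 1,200 rpm on a 3-mm orbit, which suits infected cells in these blocks at both of your volumes. You can follow the ordinary workflow.

1. Start with highly viable Sf9 in exponential growth, and dilute them to your usual infection density.
2. Dispense 1.0 mL per well, allowing duplicate wells for each construct. Include uninfected wells and a virus that you know expresses well, and run that virus in a flask too.
3. Add the same small volume of each transfection supernatant, scaled down from your flask protocol. Change tips between viruses.
4. Apply a breathable seal and incubate at 27 °C with about 70% relative humidity. Keep the speed unchanged as the cells enlarge.
5. Follow GFP and cell diameter, and harvest after three to four days. Longer incubations lose enough water to alter the medium. As you unload the block, make the routine check that the seal is dry and the bottoms are free of sediment.
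6. Spin down the cells, transfer the supernatants to a sterile plate, and store them at 4 °C in the dark.
7. Titer the control and a selection of your stocks. Aim for around 10^8 TCID50/mL or more, with the plate control close to its flask counterpart. Give weakly fluorescent wells a second round of amplification.
8. Infect fresh 0.5-mL cultures under the same conditions. Harvest after two to three days, and compare total and soluble protein by gel or blot alongside the flask control.

If a phosphatase repeatedly gives little protein despite strong GFP and good controls, try another tag or different domain boundaries.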